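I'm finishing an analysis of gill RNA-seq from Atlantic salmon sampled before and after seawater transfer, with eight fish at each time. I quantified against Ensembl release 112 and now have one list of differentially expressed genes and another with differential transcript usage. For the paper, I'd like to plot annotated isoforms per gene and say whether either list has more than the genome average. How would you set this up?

The most important thing is how you handle genes with ten transcripts. Counts in that release go no higher. A pipeline limit is suspected, though unconfirmed, so ten may mean ten or more. If so, a plain mean is too low by the fraction of genes at ten multiplied by their average number of missing isoforms. You cannot get the second quantity from the GTF. The richest list would lose most, which usually shrinks the contrast.

1. Count distinct transcript IDs per gene in the full GTF, before expression filtering, and make a frequency table of every value.

2. Confirm where the table stops and see whether genes bunch there. If you can obtain long reads or an independent annotation, look for additional isoforms of those genes. Only a tail that dwindles smoothly to a few outliers would justify skipping the exclusion below.

3. End your histogram at ten, and explain in the legend that this bar may include higher counts.

4. Replace the genome average with suitable backgrounds. Each list needs the genes that passed the filters for its own test. A usage test requires at least two isoforms, so that list starts with a built-in advantage over both the genome and your expression list.

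5. State the percentage at ten for each list and background.

6. Drop those genes from all of these sets before computing means, and label the results as applying to genes with fewer than ten transcripts. This removes ambiguous values, but it pushes the means lower still and is not known to reduce bias. Leave the genes in your expression and usage analyses.

7. Run a permutation Wilcoxon test, shuffling labels within expression bins. Do it without the genes at ten, then with them sharing the highest rank. If the answers conflict, say that the finding depends on genes with uncertain counts.

Write "annotated isoforms" throughout, because these counts do not tell you how many the gill produces.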